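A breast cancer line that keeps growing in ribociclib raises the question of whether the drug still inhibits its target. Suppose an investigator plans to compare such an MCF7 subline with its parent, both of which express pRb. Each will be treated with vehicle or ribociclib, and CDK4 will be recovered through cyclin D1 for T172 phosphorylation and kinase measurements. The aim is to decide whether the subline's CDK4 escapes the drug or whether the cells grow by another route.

Activity that survives in a cyclin D1 precipitate is insufficient evidence of escape. In serum-restimulated HCT116 K7AS cells, palbociclib leaves T172 phosphorylation and activity in that precipitate while reducing both in p21 precipitates. The pattern is dependable there, albeit as a visual comparison of bands. Whether it extends to ribociclib or MCF7 remains open and should be tested.

Precipitate cyclin D1 and p21 from equal portions of each lysate, measure phosphorylation and activity in both, and give each pool its own result. Judge cellular inhibition by blotting whole lysate for pRb phospho-T826. Even for palbociclib, the evidence behind this marker is slight, so first verify in the parental line that serum raises it and drug lowers it.

If phospho-pRb and both pull-downs fall, the pools agree under these conditions. If phospho-pRb stays high, examine dose and timing before proposing a resistance mechanism. If it falls in the subline while cyclin D1-associated activity persists, treat the drug as still acting, leave the dose unchanged, and investigate other routes to growth.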